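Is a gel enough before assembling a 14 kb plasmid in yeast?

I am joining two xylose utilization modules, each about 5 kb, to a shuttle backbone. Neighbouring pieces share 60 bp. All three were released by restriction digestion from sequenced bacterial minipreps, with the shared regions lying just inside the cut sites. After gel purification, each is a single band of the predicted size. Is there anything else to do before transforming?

Best answer: You can go ahead. The time to distrust a correct band is when a long fragment was made by PCR and got its overlaps from primer tails. Such products can have incomplete ends, with too little length missing to show on a gel. They deserve re-amplification with short terminal primers, and a different polymerase if that fails.

Your pieces were cut out of sequenced plasmids. The overlaps were already present in that DNA, and the enzymes cut at known positions outside them. No PCR step could have left them unfinished, so complete digestion and the expected bands are adequate checks.

Measure the concentrations and combine about 50 fmol of each piece, which is roughly 165 ng for a 5 kb fragment. Transform as usual, with a backbone-only control to estimate background and a no-DNA control to check selection. Screen several colonies by PCR across all three junctions, because an empty backbone can also support growth. Finally, recover a positive plasmid and sequence it before starting your xylose experiments.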